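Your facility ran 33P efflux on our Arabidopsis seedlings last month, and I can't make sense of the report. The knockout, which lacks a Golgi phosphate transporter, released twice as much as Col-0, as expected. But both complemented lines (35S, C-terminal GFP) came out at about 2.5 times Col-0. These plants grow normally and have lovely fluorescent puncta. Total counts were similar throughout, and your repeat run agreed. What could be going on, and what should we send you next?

My best bet is that 35S overshoots. In the knockout, phosphate apparently stays in the Golgi and gets secreted. Excess transporter can raise efflux just as much, probably by spilling onto the plasma membrane and exporting directly, even in plants that grow normally. Bright puncta can easily hide a faint surface signal.

Alternatively, GFP may impair transport despite correct targeting, which would call for removing or moving the tag. High efflux alone can't distinguish these, but the tag is less likely if the fusion rescues a growth defect. With two lines, similar totals and a matching repeat, insertion effects and assay error are unlikely.

Alongside Col-0 and the knockout, please send whichever of these you have:

- Weak and strong expressers with transcript levels relative to Col-0 are the quickest test. Rescue in only the weak lines points to dosage, though even these may overshoot.
- Transgene-free siblings should match the knockout, which checks the background.
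- Col-0 carrying the same construct would show whether the fusion itself raises efflux.

About 200 seeds per line, ideally from parents grown together, is a good start. We'll also measure sulfate efflux to check for general leakage. Meanwhile, image roots after a few minutes in FM4-64 to look for GFP at the plasma membrane, using identical settings across lines.

Judge complementation at native expression. I'd start native-promoter constructs in the knockout now, with and without GFP, aiming for three independent lines each. If both restore normal efflux, 35S was the problem. If only the untagged version does, it's the tag.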